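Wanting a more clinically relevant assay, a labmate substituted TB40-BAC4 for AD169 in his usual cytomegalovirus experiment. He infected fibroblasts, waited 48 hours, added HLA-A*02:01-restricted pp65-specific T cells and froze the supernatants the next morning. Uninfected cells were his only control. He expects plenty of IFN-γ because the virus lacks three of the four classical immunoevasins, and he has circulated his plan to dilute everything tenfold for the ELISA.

He should measure these samples undiluted, because they may contain no more IFN-γ than his control. Losing US2, US3 and US6 still leaves US11, to which HLA-A*02:01 is sensitive. The impression that pp65 withstands US11 probably comes from the exceptional amount that AD169 carries into cells. With TB40-BAC4 and a two-day wait, recognition can vanish, and treating the targets with IFN-γ need not bring it back.

His layout also cannot explain a negative. The repeat needs peptide-loaded and AD169-infected targets from the same line, with responses expressed as (infected − uninfected) / (peptide-loaded − uninfected). If he chooses fibroblasts that also carry HLA-C*07:02, he can test the same infected cells with an IE-1 clone restricted by that largely resistant allotype. Should that clone respond while his pp65 cells recognize peptide but miss TB40-BAC4, poor epitope presentation is the likely reason.

This loss is not seen in every laboratory, and receptor-engineered cells in continuous co-culture can detect clinical-like virus. He should check earlier addition, different doses and other effectors, altering one factor per comparison.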